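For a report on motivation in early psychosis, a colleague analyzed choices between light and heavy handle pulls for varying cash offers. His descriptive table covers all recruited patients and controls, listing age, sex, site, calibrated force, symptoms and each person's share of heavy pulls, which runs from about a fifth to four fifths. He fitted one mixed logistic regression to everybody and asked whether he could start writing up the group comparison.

He can, and the full sample is the right one to use.

The thing to rule out in this design is a subgroup that takes the hard option on every trial. Such people can be several times more common among patients. They push up the patient average at small offers, flatten the reward curve, and can cover up a shortfall among other patients at large offers. Random effects may handle them badly, so when they occur, they should be counted by group and the comparison shown with and without them. Not every lab finds this imbalance, which is why one checks the individual data each time.

His table already provides that check. Nobody chose heavy more than about four fifths of the time or less than about a fifth. Both groups therefore have zero always-hard and zero always-easy responders. There are no frequencies worth testing, and a fit without them would use exactly the same data.

He should finish in the ordinary way:

1. Plot each participant's proportion of heavy pulls by offer, and compare the fitted curves with the observations.
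2. Confirm that the model contains group, reward, their interaction, age, sex and site, with participant intercepts and slopes, and that it converged.
3. Present the patient-control contrast with a confidence interval at each offer.
4. Present the group contrast for the highest offer minus the lowest, also with its interval.
5. Summarize calibrated force by group, and run the planned symptom analyses, accounting for diagnosis.
6. State the range of individual choice rates, so readers can see that everyone used both options.

Whatever difference he finds can be read, with the usual caution about observational comparisons, as a difference in how the groups choose effort at those offers. No second analysis on a reduced sample is needed.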